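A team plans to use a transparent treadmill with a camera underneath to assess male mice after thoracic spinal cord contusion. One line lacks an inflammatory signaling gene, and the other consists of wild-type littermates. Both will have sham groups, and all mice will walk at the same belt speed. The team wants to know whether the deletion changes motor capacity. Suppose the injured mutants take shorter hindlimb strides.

1. Most people would first call the mutants more impaired. Is that justified?

Not yet. A fixed belt controls speed but still measures walking pattern. Among female mice with 12 weeks of cervical compression, Mir21 knockouts have shorter strides than wild types, yet better swimming and rotating-rod performance. Should the same hold in these males, the treadmill would rank them backwards.

2. What should the team add?

It should film all four groups swimming at 25–30°C and calculate speed from continuous swims without wall contact. After an hour's acclimatization, it should also count withdrawals to ten touches per paw with a 0.4 g filament.

3. How should it read the results?

If swimming agrees with gait, it can keep using gait. If they disagree and shams share the stride gap, each line should be compared with its own shams. If they disagree only after injury, the first thing to try is repeating gait and filament tests with a non-sedating analgesic and with vehicle.

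A student asks, "How much can we trust all this, and what if the painkiller does nothing?"

Swimming can reveal a conflict, but it is not proven free of pain effects, and the analgesic step is an untried diagnostic. Closure of the gap with drug alone supports guarding against pain. A persistent gap with reduced sensitivity argues against paw sensitivity, though pain at the injury site remains possible. If neither measure changes, the test is inconclusive. In that event, leave the cause open and report gait and swimming separately.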